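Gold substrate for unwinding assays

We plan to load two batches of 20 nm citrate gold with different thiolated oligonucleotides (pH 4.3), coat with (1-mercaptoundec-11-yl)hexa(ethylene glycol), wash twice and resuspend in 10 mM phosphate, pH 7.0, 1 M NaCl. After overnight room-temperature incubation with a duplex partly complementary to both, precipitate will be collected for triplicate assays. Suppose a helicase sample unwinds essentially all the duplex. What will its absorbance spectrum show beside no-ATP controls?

Your readout depends on the duplex being what holds the precipitate together. If 1 M NaCl instead drove the gold cores into contact, the clumps would survive unwinding and an active helicase would look inactive. That would have to affect much of the precipitate to hide the response, which is unlikely with this coating. Citrate gold is very sensitive to salt, but yours meets the high salt only after receiving DNA and a hydrated hexa(ethylene glycol) layer anchored by packed alkyl chains. A linker-free aliquot staying red would confirm that protection.

Released strands could also reanneal and rebuild bridges. However, once dilute particles have separated, rebuilding a network is slow at ordinary assay salt, so this should matter little if you read promptly.

I would expect the helicase sample to turn red as the particles disperse, with a stronger, narrower plasmon peak near 520 to 525 nm and less absorbance around 600 to 700 nm. The no-ATP controls should remain aggregated, with a broad, flattened, red-shifted band and lower overall absorbance if they settle. The ratio of absorbance near 524 nm to that at 650 nm should therefore rise clearly, approaching that of a heat-dissociated aliquot.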